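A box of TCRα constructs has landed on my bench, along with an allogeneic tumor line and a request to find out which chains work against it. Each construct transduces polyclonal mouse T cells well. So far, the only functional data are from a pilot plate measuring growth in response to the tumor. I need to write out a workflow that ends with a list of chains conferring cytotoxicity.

My biggest risk is rejecting a good chain early, because no later assay will rescue it. Killing can occur without detectable proliferation, perhaps because tumor cells costimulate poorly. Simply scaling up the pilot could lose something like half the killers. I therefore want two routes onto the shortlist, one using tumor and one using splenocytes of the same MHC haplotype.

For the spleen route, I will prepare matched splenocytes and responder-strain controls with mitomycin C (25 µg/mL, 45 minutes, 37°C) and three washes. Each round-bottom well receives 300,000 stimulators and 100,000 T cells.

For the tumor route, I will treat our line and a syngeneic control line (50 µg/mL, 60 minutes) and wash them. Each flat-bottom well receives 50,000 stimulators and 100,000 T cells. Other wells receive T cells only.

Both sets need triplicate 200 µL cultures, a tetrazolium measurement at 72 hours, and a second independent run. Each gets its own ANOVA with Tukey's correction. I will call a response positive when it is significantly above the chain's own backgrounds and above untransduced and vector-only cells facing the same allogeneic stimulator.

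**Either route is enough to advance.** Spleen cannot report on tumor-specific antigens it lacks, and it may also flag chains that never see the tumor, so the verdict comes from cytotoxicity.

I will mix two T cells per untreated fluorescent tumor cell, wait 24 hours, and add propidium iodide. The score is the number of dead fluorescent targets divided by all fluorescent targets. Keepers must significantly beat control T cells without harming the syngeneic line.

Finally, I will compare all three readouts, adding killing tests for some double failures. The evidence behind my expected loss is narrow, and a strongly costimulatory tumor could show a smaller gap.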